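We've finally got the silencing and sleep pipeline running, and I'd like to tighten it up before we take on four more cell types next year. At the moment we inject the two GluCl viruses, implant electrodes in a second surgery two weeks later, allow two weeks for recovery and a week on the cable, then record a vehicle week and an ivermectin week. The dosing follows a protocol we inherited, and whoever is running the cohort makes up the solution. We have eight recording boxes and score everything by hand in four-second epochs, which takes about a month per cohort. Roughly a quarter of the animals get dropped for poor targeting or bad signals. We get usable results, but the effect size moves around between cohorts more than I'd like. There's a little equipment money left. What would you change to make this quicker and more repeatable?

I'd automate the scoring, combine the surgeries and standardise the ivermectin, which is my first suspect for the shifting effect size.

Train a free scorer such as AccuSleep or Somnotate on your existing files, validate it on held-out animals under both treatments, and review only uncertain epochs and REM transitions. That should turn a month into days. Then inject and implant in one session. With cable habituation in week four, you can record a week sooner and spare each mouse an operation.

Ivermectin precipitates in water, so small differences in preparation can change the delivered dose. Use one recipe and drug lot, a non-aqueous vehicle such as propylene glycol, and coded, light-protected aliquots, dosing by that day's weight at a fixed zeitgeber time. Check your inherited dose too: 10 mg/kg intraperitoneally can itself increase waking and reduce NREM and REM, while 2.5 may do nothing. The window may differ in your mice, so pilot from 5 mg/kg for each cell type and keep the lowest dose that silences without altering sleep in controls. Silencing peaks at roughly one to two days and wears off over several more, so fix the analysis window beforehand. Since your comparison mixes silencing with drug and order effects, give beta-only controls both treatments in every cohort and test whether the two-subunit mice change more.

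My next suspect is co-expression, because cells need both subunits. Premix the viruses at matched titres, freeze single-use aliquots and count double-labelled cells. Your old histology is the quickest test: if effect size tracks coverage, work on the injections, and if it tracks who made the solution, work on dosing. If the differences vanish with automated rescoring, it was scorer drift.

Spend the money on whichever causes more dropouts: a digital stereotaxic readout and nanolitre injector for targeting, or prefabricated headmounts and better commutators for signals. Confirm coordinates in two or three mice for each new cell type, and check signals before committing a box. Extra boxes can wait, as staggering surgeries and habituating on dummy tethers elsewhere will cut each cohort's box time from three weeks to two.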